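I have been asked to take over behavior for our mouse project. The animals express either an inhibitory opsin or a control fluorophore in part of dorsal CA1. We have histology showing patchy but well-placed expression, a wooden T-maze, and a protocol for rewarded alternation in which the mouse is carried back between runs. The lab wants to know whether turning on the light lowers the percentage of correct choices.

A correct alternation can come from room landmarks, direction, or recognition of the arm itself, and the score looks identical. My partly silenced mice might simply avoid familiar wood grain. Wiping reduces odor, but they could still see and feel the difference.

So I need a condition that makes every maze-bound cue unreliable. I will get a symmetrical cross maze that turns, with north blocked. After the forced sample, I will lift the mouse, rotate the maze unpredictably by 90° or 180° either way, and reblock north. The mouse always starts from the room's south, and food lies at the room location opposite the sample.

After standard training, I will give at least four rotation sessions without light, so novelty cannot masquerade as impairment. Both groups then get both versions, light on and off, counterbalanced, with matched delays and handling. Calling a deficit rotation-specific requires the virus-by-light-by-task interaction.

The support for this is limited and comes from rats, so I must first confirm that control mice stay well above chance with rotation.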